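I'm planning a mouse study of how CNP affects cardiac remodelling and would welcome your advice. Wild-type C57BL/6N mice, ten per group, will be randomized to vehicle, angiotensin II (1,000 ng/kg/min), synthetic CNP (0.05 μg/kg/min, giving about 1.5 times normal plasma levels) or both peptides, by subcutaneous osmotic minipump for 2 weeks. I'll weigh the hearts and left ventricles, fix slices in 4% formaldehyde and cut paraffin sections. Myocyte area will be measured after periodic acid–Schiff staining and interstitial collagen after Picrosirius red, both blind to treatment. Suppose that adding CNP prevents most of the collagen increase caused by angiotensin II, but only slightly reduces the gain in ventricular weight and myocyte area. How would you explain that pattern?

I start from the fact that collagen and muscle mass come from different cells. Angiotensin II enlarges myocytes, largely through pressure load, and also drives fibroblasts to proliferate and make matrix. Fibroblasts respond strongly to CNP through guanylyl cyclase-B and cyclic GMP, which opposes that activation, so the two outcomes need not move together.

Could CNP simply be lowering blood pressure? It is a vasodilator, and pressure isn't among the planned measurements. To prevent most of the fibrosis by unloading the heart, though, I would expect it to have to remove a substantial part of the hypertension. A rise to only 1.5 times normal plasma levels of a rapidly cleared, weakly natriuretic peptide is unlikely to do that against this strong angiotensin dose. Substantial unloading should also reduce ventricular weight and myocyte area, which barely change. A small pressure fall might contribute to their slight reduction, but it is a poor explanation for the collagen result. Recording pressure would document the point.

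I also wonder whether collagen could merely look lower because larger myocytes dilute its area fraction. However, the two angiotensin groups have nearly the same myocyte size, and the slightly smaller cells with CNP would, if anything, raise the collagen fraction. That cannot produce this pattern.

I would therefore explain it as a preferential antifibrotic action of low-dose CNP, largely independent of pressure. Most likely, CNP activates guanylyl cyclase-B and protein kinase G in fibroblasts, restraining angiotensin- and TGF-beta-driven proliferation and collagen synthesis, while the load and growth signals acting on myocytes persist. Because collagen is only a small part of ventricular mass, preventing its accumulation would hardly change heart weight. Systemic infusion does not identify the responding cell, so proving that step would take a fibroblast-specific receptor deletion that abolishes the protection.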